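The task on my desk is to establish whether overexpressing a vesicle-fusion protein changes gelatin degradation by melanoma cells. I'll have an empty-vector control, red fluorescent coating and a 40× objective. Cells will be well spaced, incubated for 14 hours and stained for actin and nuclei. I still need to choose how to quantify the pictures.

One number per picture is tempting, but it would stand for things that needn't move together. When much of a mixture stays the same, a summary plays down whatever happens in the remainder. Drug nanocrystal suspensions can keep a reassuring average size while growing large needles, probably at the expense of dissolving fine particles, because the measurement describes the prevailing small crystals.

Spots beneath my cells could be the reassuring majority, with the real change out on the open gelatin. Pooling would understate it, and measuring only under cells would miss it altogether. Either way I might wrongly call the protein unimportant.

Remote spots probably reflect protease carried off in vesicles, and they can respond much more strongly than underlying ones. I'll threshold actin, fill the holes in the mask, and count each side blind. My readouts will be the percentage of degrading cells, underlying spots per degrading cell, and remote spots per cell-free area. I need equal densities, three independent experiments and an unseeded coverslip for false spots. To test whether remote differences reflect migration, I'll follow live cells every 10 minutes for 16 hours on the same gelatin, since speed differences on fibronectin needn't carry over.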